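Two unexpected bands above your PCR products look like two new splice variants. They can instead be hybrids, formed in the tube when a long strand pairs with a short one and the surplus loops out. Amplifying the two known products together recreates them.

Crystallographers face something comparable. They fuse a peptide to its binding partner and supply an enzyme to phosphorylate it, but can find the connecting linker bound instead, probably because it was phosphorylated too. The common pattern is that preparation supplies a species that we then misidentify.

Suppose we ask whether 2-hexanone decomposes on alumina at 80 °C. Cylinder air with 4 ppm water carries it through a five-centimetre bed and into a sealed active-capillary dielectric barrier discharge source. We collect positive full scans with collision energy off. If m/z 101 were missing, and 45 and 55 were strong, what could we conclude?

Notice that there are two places for chemistry here, and one is the detector. An energetic measurement can consume the original molecule and present its own products as discoveries. Those small ions are our extra bands, or our bound linker, and the discharge is what could have made them. We would credit the alumina with destruction that may never have occurred.

In fact, intact 2-hexanone gives this very spectrum. Very dry air needn't switch the source to NO⁺ adduct formation. An m/z 29 ion, probably N₂H⁺, can protonate the ketone so energetically that almost none stays whole. You get what resembles a collision-induced spectrum without applying any collision energy.

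We could therefore conclude nothing about decomposition yet. Bypass the bed and see whether pure ketone recreates 45 and 55. Then add humidified air downstream of the bed, making up three quarters of the inlet flow, and equilibrate for at least eight minutes. Compare 101 between bed and bypass at identical humidity.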